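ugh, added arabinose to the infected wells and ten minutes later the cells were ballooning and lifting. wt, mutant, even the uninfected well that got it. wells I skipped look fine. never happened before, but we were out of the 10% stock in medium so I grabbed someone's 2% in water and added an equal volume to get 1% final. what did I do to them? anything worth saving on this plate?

You almost certainly gave them hypotonic shock. Adding an equal volume of 2% arabinose in water halved the salts and dropped osmolarity from about 300 to 215 mOsm/L, so they swelled.

- Gently replace the liquid with warm complete medium now, including any antibiotic you were using. Cells that are still attached may flatten within an hour or two.
- Leave those wells out of your data even if they recover, since stress and cell loss will skew the infection.
- The skipped wells are usable, so induce those if your timing allows.

For fresh stock, dissolve 1 g of L-arabinose in medium to 10 mL, filter sterilize, and add one volume to nine. Try an uninfected well for 15 minutes first, and freeze spare aliquots.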